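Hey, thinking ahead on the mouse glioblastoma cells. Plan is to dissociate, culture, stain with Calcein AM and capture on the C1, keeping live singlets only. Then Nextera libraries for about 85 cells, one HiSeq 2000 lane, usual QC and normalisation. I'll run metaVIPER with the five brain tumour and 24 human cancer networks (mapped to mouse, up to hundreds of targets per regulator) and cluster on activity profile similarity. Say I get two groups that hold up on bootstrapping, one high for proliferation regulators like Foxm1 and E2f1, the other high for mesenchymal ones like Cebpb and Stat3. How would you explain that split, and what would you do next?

I first wonder whether cells could separate by how many genes were detected, since bootstrapping would preserve that bias. But one lane gives roughly two million reads per cell, and each activity score pools many targets, making it fairly resistant to dropout. Poor detection would mostly weaken scores. It is unlikely to create two opposing, coherent programmes, so I would just check detected genes against cluster membership.

I also wonder whether this is simply cycling versus resting cells. Foxm1 and E2f1 certainly track the cell cycle, but leaving the cycle does not by itself imply high Cebpb and Stat3 activity, so phase probably explains only part of it.

I would read the split as two coexisting tumour cell states, one proliferative, possibly proneural-like, and one slower-cycling and mesenchymal-like. It does not establish separate clones, and culture may have shifted their proportions.

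Next, I would rank the differential regulators, check Olig2 and Sox2 against Cd44, and recluster without cell-cycle regulators. I would then stain the original tumour for Ki67, C/EBPβ and phospho-STAT3 with a tumour marker. Finally, I would sort and reculture both populations to test interconversion, and knock down Cebpb and Stat3 to see whether they maintain the mesenchymal state.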